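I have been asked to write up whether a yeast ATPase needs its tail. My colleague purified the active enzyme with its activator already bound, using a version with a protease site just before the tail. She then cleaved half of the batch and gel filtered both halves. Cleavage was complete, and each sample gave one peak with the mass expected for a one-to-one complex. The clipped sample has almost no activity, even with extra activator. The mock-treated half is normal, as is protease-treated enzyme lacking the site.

My first question is whether the tailless protein ever had to manage without its activator. When a truncation is expressed alone and mixed later, it can bind yet stay inactive, apparently because it missed the partner's chaperoning. That history would make me ask for the truncation to be co-expressed.

Here the tail came off an enzyme that was already folded, assembled and working. The activator stayed on, and the mass shows no aggregation. That explanation is therefore excluded, and I can take the comparison at face value without new constructs.

I will fit the initial slopes, subtract the no-enzyme blank, and divide by enzyme concentration. Then I will report the clipped rate as a fraction of the mock-treated rate, or as an upper limit if it is indistinguishable from background. The extra activator covers dissociation on dilution, and the enzyme without the site covers unintended protease effects.

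My conclusion will be that the assembled complex needs its tail for normal ATP hydrolysis under these conditions. These data do not tell me which step needs it.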